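Does finding nothing mean that nothing was made? Bacteria producing the pigment pyomelanin release a precursor that is plentiful at the first tinge of brown. In a dark culture it may be undetectable, probably because it has oxidised and polymerised.

Dog stem cells can likewise yield blood progenitors around day seven and have none by day nine, well before a harvest borrowed from human work. Why they come so early is unknown. Both searches fail by starting after their target has left.

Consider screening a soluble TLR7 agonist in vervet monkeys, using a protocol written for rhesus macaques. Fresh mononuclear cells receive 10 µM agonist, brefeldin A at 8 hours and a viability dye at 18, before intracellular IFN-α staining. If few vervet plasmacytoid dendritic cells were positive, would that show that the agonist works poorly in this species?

A schedule has been transferred between species, although a transient response may end earlier in one of them. The cytokine stands where the precursor and progenitors stood: whatever is secreted before the block escapes detection. An effective agonist could be written off.

Inactivated SIV sets this trap in sooty mangabeys, where induction is strong at 2 hours but shorter-lived than in macaques. With another species and stimulus, it remains a hypothesis. Using immediately processed blood, measure mRNA without brefeldin A at 2, 4, 8 and 18 hours, and compare blocks at 2, 4 and 8. If early mRNA is strong and the 2-hour block restores staining, adopt that block.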